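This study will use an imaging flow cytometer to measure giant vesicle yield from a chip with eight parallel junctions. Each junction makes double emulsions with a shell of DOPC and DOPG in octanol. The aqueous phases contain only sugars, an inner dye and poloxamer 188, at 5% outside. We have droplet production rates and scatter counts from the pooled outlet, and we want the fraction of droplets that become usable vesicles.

Scatter counts include free octanol drops, which appear after both successful separation and rupture. We will therefore define yield as dye-filled, cap-free vesicles with a fluorescently labelled membrane, divided by droplets generated for the sampled volume.

Our first decision concerns surfactant. In glycerol-free mixtures, 5% poloxamer can break vesicles as the oil withdraws. Some labs lose almost everything while others routinely succeed, and nobody has established why. We will inspect a small batch by fluorescence microscopy before running the cytometer.

If dye stays enclosed, we will keep the formulation. If we see bright background, loose oil and few vesicles, we will try 0.1% w/v poloxamer outside and 0.02% inside.

Persistent caps will be scored separately as stalling. Because our solutions are salt-free, we will respond by slowing each channel to about 1 mm/s, with droplet diameter about 1.2 times channel height, and increasing lipid concentration or DOPG fraction. Centrifugation at 2,000 × g for one minute comes last because it broadens sizes. These settings rest on a single setup, so each change requires a fresh yield measurement.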